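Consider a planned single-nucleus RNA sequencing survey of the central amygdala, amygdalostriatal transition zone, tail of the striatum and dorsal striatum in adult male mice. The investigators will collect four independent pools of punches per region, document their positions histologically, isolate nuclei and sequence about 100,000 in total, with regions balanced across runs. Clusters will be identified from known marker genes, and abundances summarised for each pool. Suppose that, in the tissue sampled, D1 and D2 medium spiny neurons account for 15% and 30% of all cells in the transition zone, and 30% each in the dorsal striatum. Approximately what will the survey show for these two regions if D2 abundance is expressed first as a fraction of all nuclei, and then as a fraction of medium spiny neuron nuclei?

Let's put 100 cells from each region on the board. In the transition zone we have 15 D1, 30 D2 and 55 others, while in the dorsal striatum we have 30 D1, 30 D2 and 40 others. Each contributes one nucleus. Spreading 100,000 nuclei over sixteen pools gives roughly 6,000 per pool, including about 2,800 to 3,800 medium spiny neurons in these regions, so counting error is only about one percentage point.

Could isolation or clustering favour one type? To turn the transition zone's two-to-one ratio into one-to-one, we would need to recover D1 nuclei twice as efficiently as D2, and only in that region. These neurons have very similar nuclei, and nuclear isolation avoids much of the selective death caused by whole-cell dissociation. Individual markers can drop out, but clustering draws on Drd1, Tac1, Drd2, Adora2a, Penk and many other genes together. A few percent of ambiguous nuclei would not close a seventeen-point gap. Neurons and glia can be recovered somewhat differently, which could shift the all-nuclei fractions, but that cancels within medium spiny neurons.

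We should also consider that the transition zone is narrow, so punches may include neighbouring tissue. Here, though, our percentages already describe the tissue sampled, and the positions are documented, so there is no further dilution to apply.

We therefore expect D2 neurons to make up about 30% of all nuclei in both regions. Among medium spiny neuron nuclei, we expect 30 out of 45, or about 67%, in the transition zone, and 30 out of 60, or about 50%, in the dorsal striatum. The transition zone looks D2-enriched on the second measure because it has fewer D1 neurons, while its D2 share of all cells is the same.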